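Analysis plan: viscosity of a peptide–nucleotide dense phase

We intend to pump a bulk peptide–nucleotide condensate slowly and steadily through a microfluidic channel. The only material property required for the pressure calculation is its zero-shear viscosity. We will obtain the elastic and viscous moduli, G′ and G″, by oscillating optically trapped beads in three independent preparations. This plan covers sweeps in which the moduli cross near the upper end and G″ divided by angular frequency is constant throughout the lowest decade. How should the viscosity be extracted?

Read the zero-shear viscosity directly from the low-frequency plateau of G″/ω. That viscosity is defined as the limit of G″/ω as ω approaches zero, and a ratio that stays constant through the lowest decade has reached its plateau.

More analysis can be needed when the goal is a relaxation time. Some reconstituted condensates have two relaxation times at least fivefold apart, and the inverse crossover frequency falls nearer the short one once the fast mode has more than about a quarter of the slow mode's viscosity. Fitting two Maxwell components is then a practical way to obtain the long time.

Our calculation uses no relaxation time. Each mode contributes η/(1 + ω²τ²) to G″/ω, where η is its viscosity and τ is its relaxation time. At low frequency this contribution becomes simply η, so the plateau already adds up the modes, wherever the curves cross.

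We will proceed as follows.

1. Convert each drive frequency f in hertz to angular frequency using ω = 2πf.
2. Divide G″ in pascals by ω to obtain values in pascal seconds.
3. Average those values over the flat lowest decade for each bead, leaving out the higher frequencies where the ratio declines.
4. Average the beads within each preparation, so that a preparation with more beads does not receive extra weight.
5. Report the mean and standard deviation of the three preparations, along with the temperature, buffer and frequency interval.

The choice of interval matters most, because including points beyond the plateau would pull the viscosity down and lead us to underestimate the pumping pressure. We will use the mean plateau value in the channel calculation.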